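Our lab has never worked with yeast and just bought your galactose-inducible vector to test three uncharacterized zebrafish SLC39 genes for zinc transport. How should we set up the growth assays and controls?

Test whether each gene restores low-zinc growth to a zrt1Δ zrt2Δ uptake mutant, such as ZHY3. Get its parent too, and check that your vector's marker suits both.

1. Transform by the lithium acetate/PEG method and select on glucose dropout plates for three days at 30°C. Include empty vector and yeast ZRT1 in the mutant, plus empty vector in the parent.
2. Grow three transformants each overnight in selective 2% raffinose medium, since glucose represses induction.
3. Wash, adjust to OD600 1.0 and spot 5 µL of tenfold dilutions.
4. Use selective 2% galactose plates containing 1 mM EDTA and roughly 50, 200, 500 or 1,000 µM zinc. Pilot these with the controls to find where ZRT1 grows and empty vector fails.
5. Include glucose and zinc-replete galactose plates without EDTA to reveal unequal loading and toxicity, respectively. Photograph on days two to five.

Rescue supports zinc uptake, but failure doesn't exclude it, because many animal ZIPs stay inside yeast cells. Check negatives by Western blot and GFP tagging. If a clone grows worse than vector, it may be releasing too much ER/Golgi zinc into the cytosol. Try galactose plates with the cell-permeable chelator TPEN at 20 µM, or less if the vector strain struggles. Better growth of that clone than without TPEN is consistent with zinc transport. You can also mutate a conserved transmembrane histidine: recovery at equal expression suggests that transport causes the toxicity. Your fallback is expression in HEK293 cells with a zinc indicator such as FluoZin-3.

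Use plasticware, since zinc from glass can erase the differences.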